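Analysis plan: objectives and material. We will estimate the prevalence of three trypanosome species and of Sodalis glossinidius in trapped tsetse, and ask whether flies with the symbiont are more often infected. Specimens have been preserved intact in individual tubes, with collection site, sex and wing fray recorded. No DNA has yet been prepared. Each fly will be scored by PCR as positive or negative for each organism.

Our outcome will be positivity in DNA from the head and attached proboscis, a proxy for infection that does not establish transmissibility. Abdomens will be excluded, since they would make recent infected meals count as infections. Preliminary evidence puts that residue's persistence at up to eight days there, against one day in heads. Each extract will be screened for Sodalis, T. vivax, T. congolense and T. brucei, which heads yield much more often than dissection rates imply. We will assess tissue disagreement by testing stored abdomens separately from a subset.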